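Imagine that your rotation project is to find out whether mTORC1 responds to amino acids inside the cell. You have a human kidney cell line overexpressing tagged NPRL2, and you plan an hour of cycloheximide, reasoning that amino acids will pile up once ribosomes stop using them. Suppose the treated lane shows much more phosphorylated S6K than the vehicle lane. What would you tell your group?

Announcing amino acid sensing would credit one cause when you changed many things. Cycloheximide stops the replacement of every short-lived protein, and overexpressed tagged NPRL2, part of the mTORC1 inhibitor GATOR1, can dwindle within that hour. Whether its loss drives the signal is unsettled, but your blot cannot exclude it. So tell your group that the cells respond to translation inhibition. Then try the direct experiment without drug: remove amino acids for 50 minutes, return them for 10, and compare the ratio of phospho-T389 to total S6K with that of cells left starved.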